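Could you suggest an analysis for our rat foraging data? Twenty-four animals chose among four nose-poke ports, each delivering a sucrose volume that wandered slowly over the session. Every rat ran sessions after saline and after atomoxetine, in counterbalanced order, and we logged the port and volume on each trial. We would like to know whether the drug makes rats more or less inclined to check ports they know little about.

First separate information seeking from habit. Rats may return to ports used several pokes ago whatever those ports paid, which looks like avoiding uncertainty. A last-poke bonus misses this, so a drug that loosens the habit could disguise a loss of exploration.

Give each port a fading trace H, zeroed every session. After each poke, update all four with H ← H + α(c − H), where c is 1 for the chosen port and 0 otherwise. From pre-poke values, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)]. Here μ is Kalman-filtered volume, and U counts the different ports visited since port i was last used, with 3 for untried ports.

Let atomoxetine shift both the trace weight ρ and its rate α (on a logit scale), along with β and φ, hierarchically across rats. The shift in φ measures the exploration effect.

The evidence for masking is tentative and comes from people. In your rats, cross-validate the trace against α = 1, each with the count and with Kalman uncertainty. Also verify that simulated changes in habit alone leave the recovered φ unchanged.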